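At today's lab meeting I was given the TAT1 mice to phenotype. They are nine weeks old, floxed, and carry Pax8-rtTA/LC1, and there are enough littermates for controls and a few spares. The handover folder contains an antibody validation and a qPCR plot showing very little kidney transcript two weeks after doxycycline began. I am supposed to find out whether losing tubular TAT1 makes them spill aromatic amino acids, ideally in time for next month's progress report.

A quick collection at two weeks could have me calling TAT1 dispensable while much of it is still in the membrane. The plot only tells me that the message is gone. Tubule cells live a long time, and a stable transporter can linger in them for weeks, particularly in the cortex, which does most amino acid reabsorption. Standard chow could shrink the apparent defect further, because other routes have capacity to spare.

So I will plan around five weeks. That figure is borrowed from LAT4 and is not a proven minimum, nor is it clear how much the booster adds. I need to check it for TAT1.

The spares will become pilot animals, taken near weeks two, four and five. I will dissect cortex from medulla and blot membranes from each, as a whole-kidney sample could flatter the cortical loss. Depletion is one minus the ratio of normalized knockout signal to normalized control signal, and I want about 0.9 in cortex. Co-staining for B0AT1 will show whether any remaining TAT1 sits in proximal tubules.

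For the main group, every mouse gets 2 mg/mL doxycycline in 2% sucrose from day 0 to day 10, then a booster from day 28 to day 30. By day 28, half of each genotype goes onto 18% casein and half onto isocaloric 40% casein. Both halves must be induced at the same age, or I cannot attribute a difference to diet.

Days 32–34 are for cage habituation, with food available for 16 hours from lights-off. I will collect urine on days 35–36, take plasma and kidneys, and confirm protein loss again in those very mice. I will also reserve a later week.

I will order the whole urinary panel, since exchangers that cooperate with TAT1 may lose their substrates too, even if plasma looks normal. The progress report may have to make do with pilot blots.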